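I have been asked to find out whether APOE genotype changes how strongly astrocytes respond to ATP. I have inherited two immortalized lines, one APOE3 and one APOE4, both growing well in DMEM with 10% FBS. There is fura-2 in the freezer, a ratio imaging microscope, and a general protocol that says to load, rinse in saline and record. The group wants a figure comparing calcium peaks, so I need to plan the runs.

My biggest decision is what the cells sit in while I record. With serum present, I would expect APOE4 peaks to be two to three times larger. That saline rinse could push APOE3 up to the same height in 2-5 minutes by increasing both calcium entry and release from stores. I cannot outrun that, and waiting overnight will not undo it. B27 is no substitute either. The serum has to stay.

First, I will reserve one FBS lot and add it at 10% to phenol-red-free DMEM, buffered to pH 7.4 with HEPES.

Second, I will load with fura-2, wash three times in that medium, and leave the cells there for 20-30 minutes. This allows the dye to de-esterify and the cells to recover from loading.

Third, I will take a baseline at 37°C and apply 100 µM ATP. Both the perfusate and the agonist will contain serum.

Fourth, I will make withdrawal its own condition. Sister coverslips will get five minutes in plain saline or medium with lipoprotein-deficient serum. Some will then get five minutes back in complete medium. APOE3 peaks should go up and come down again, while APOE4 peaks hold steady.

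Fifth, I will calculate R = F340/F380 after subtracting each channel's background. I want resting R, the peak rise, and the fraction of that rise left at 20 seconds. With at least three passages, I will test the genotype-by-medium interaction, and then repeat with a second serum lot.

If the peaks match, I will check my solutions and dye saturation before calling the result negative. Even in saline, APOE4 may still show a lower baseline and slower decay.

I should keep my claims modest. The bath effect is known from just one pair of lines, the role of lipoproteins is inferred from depletion, and serum is not what surrounds astrocytes in the brain.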